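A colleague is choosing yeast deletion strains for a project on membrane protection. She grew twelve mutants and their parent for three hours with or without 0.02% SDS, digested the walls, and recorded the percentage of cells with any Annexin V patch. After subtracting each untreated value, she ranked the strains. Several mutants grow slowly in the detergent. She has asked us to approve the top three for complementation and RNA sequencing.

The shortlist should wait, because this ranking may partly reflect how many mothers each culture contains. Bud scars expose phosphatidylserine in unstressed yeast, potentially making tens of percent of cells positive. If SDS alters the share of scarred cells differently among strains, subtraction leaves a different error in each. It also hides new wounds on mothers that were positive anyway.

The existing images lack a scar marker, so the ranking needs fresh samples.

First, repeat the treated and mock cultures for all thirteen strains. Digest at room temperature with about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol. Start with 60–90 minutes and tune each strain for probe access with scars preserved. Label for 20 minutes with red Annexin V, counterstain with Calcofluor white, and image the full cell depth in both colors.

Next comes the decisive change, which is to sort patches by chitin shape. Those on rings belong to scars and are left out. Those on compact spots stay in, since chitin builds up at wounds. Record lysed and uniformly labeled cells apart. Each culture's score is 100 × (cells with one or more non-scar patches) / (all cells scored). Rank strains by the increase over their own mock.

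Before trusting that order, check that each mock has mostly ring-associated patches and that SDS adds spot-associated ones. Little is known about how scar staining varies among strains.

Finally, test the candidates and parent, undigested, for 15 minutes in DAPI medium containing SDS, 20 mM EGTA, both or neither. Do not drop a candidate for low uptake in SDS alone, as calcium-dependent resealing appears to conceal most wounds. Uptake that is high only with both supports wounding followed by repair, although possible sensitization by EGTA makes it unsuitable as an exact rate.

Sequence the strains that still lead, describing their phenotype as increased phosphatidylserine exposure outside scars.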